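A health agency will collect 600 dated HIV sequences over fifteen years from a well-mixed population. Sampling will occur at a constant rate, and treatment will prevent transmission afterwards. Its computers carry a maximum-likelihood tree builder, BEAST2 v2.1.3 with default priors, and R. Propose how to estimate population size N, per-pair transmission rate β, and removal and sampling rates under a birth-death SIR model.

Model answer. Two of the requested quantities influence the data largely in combination. Parameters like this can compensate for one another, so a stable fit need not be accurate for either. Here the combination is βN, which drives early growth.

The obvious choice, BEAST2 as installed, can return about five times the true N and a tenth of the true β despite convergence, exaggerating the population at risk. Compensation doesn't explain this direction, whose cause is unknown, and findings vary between laboratories.

The agency should therefore use BEAST2 for removal and sampling, which it estimates better, and cross-check N and β by approximate Bayesian computation, which tends to be more accurate for that pair.

Root and time-scale a bifurcating maximum-likelihood tree. For each parameter proposal, simulate about ten trees and prune them randomly to 600 tips. Ladderize all trees and divide each one's branch lengths by their mean. Score similarity to the observed tree with a normalized tree-shape kernel, starting with decay λ = 0.35 and branch-length tolerance σ = 2. Average the scores so that one lucky tree cannot trap the chain, and run about 10,000 steps. Finally, apply both methods to comparable simulated alignments, and report their measured errors alongside the estimates.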